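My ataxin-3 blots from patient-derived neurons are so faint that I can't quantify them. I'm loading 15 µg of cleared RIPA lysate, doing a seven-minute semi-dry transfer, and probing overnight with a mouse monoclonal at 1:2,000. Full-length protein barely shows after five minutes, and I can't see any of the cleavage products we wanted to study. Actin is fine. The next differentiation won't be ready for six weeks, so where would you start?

I'd start with antibody concentration and detection sensitivity. Actin is so abundant that it can look fine under conditions that barely reveal ataxin-3. Optimize on spare HEK293 or similar lysate to save your neurons, taking the likely causes in this order:

- Detection may be too weak. Compare 1:500 with 1:2,000 on duplicate strips, using fresh secondary and a high-sensitivity ECL substrate. If both stay faint, try another antibody, with 1H9 being a well-established choice.
- The load is probably low, especially for fragments. Compare 15 and 40 µg in the same trial, and use narrow wells to concentrate the signal.
- Transfer may be losing protein. Normal ataxin-3 runs near actin at about 42 kDa, so gross failure is unlikely, but small fragments can pass through. Use 0.2 µm PVDF with a second sheet behind it, then stain that sheet and the gel. Shorten the transfer if protein passes through, or try wet transfer at 100 V for an hour if much remains in the gel.
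- Some expanded protein may be in the RIPA pellet. Suspect this if the expanded band is disproportionately weak. If you kept the pellets, sonicate them in 2% SDS and run them beside the supernatants. SDS-resistant aggregates need a filter trap.

Once full-length protein is strong, run 30 to 40 µg of neuronal lysate on a 4-20% gel and leave the membrane uncut. Take a short exposure for quantification against total protein and a long one for fragments. Check your epitope too, since an N-terminal antibody will miss C-terminal polyQ fragments, which 1C2 can help detect.

Cleavage products may still be scarce in unstimulated neurons. For a positive control, digest some lysate with calpain and calcium, using a preparation free of SDS, chelators and protease inhibitors. If only that control shows fragments, plan to enrich by immunoprecipitation from the next differentiation, and harvest one well directly into hot SDS buffer to limit extraction losses.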